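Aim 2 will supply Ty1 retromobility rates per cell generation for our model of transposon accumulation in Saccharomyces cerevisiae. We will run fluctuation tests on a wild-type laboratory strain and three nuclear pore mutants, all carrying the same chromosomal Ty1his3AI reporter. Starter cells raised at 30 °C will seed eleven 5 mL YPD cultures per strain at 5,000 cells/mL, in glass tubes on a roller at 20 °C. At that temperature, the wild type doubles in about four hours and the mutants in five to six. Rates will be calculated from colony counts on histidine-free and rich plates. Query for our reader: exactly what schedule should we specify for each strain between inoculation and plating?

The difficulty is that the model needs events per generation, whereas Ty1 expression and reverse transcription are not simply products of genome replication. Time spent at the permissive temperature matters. But does more time necessarily mean a larger His+ fraction? Only if marked cells keep pace with unmarked ones and remain equally able to form colonies. Fluctuation estimators assume so, yet nothing stated guarantees it for cells in which a transposon has been active. Any disadvantage would compound with each division, which argues for matching both doublings and growth phase. A common 48-hour harvest would give the wild type twelve doublings and the slowest mutant eight.

Whether such losses outweigh new events cannot be worked out from the design. Limited experimental evidence with this reporter indicates that apparent rates tend to drop severalfold on entering stationary phase, and that even outgrowth at 30 °C lowers the frequency. The mechanism remains uncertain, as does the size in these mutants. Plating spare tubes before and after saturation would expose it.

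Specify eleven doublings at 20 °C, ending in mid-exponential growth near ten million cells/mL: about 44 hours for the wild type and 55 to 66 for the mutants. Let a cell count fix the moment, then plate without outgrowth, since later harvests risk substantially understating the rates.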